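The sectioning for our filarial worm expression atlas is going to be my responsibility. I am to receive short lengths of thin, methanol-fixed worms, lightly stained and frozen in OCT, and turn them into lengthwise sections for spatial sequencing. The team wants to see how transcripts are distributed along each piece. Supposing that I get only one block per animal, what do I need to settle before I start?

My scarce resource is depth. At 8 µm, a worm about 150 µm thick gives me fewer than 20 sections, so I cannot spend many on finding the angle. My instinct would be to line up the block face and trust that the worm is parallel, but whole sections can be hard to get that way, probably because a slight tilt carries the piece out of the cut.

Re-embedding onto flattened OCT makes intact longitudinal sections easier to get from these worms. I am relying on accumulated cryostat experience here, not on a count of successes, and that is enough to set my default. It also leaves their RNA integrity about the same, which answers my worry about thawing.

My first try at the transfer, whose details are unproven, will be to shave a bed flat, hold the head and chuck settings, remove the old OCT, and lay down and cover the piece.

I will re-embed each roughly 5 mm piece on the chuck, then place its sections with their OCT borders apart.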